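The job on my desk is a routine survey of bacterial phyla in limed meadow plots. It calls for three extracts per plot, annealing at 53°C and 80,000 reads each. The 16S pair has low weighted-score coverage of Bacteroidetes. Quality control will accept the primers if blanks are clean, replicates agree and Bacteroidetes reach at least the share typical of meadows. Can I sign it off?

I notice that every check examines the mixture after it has been copied. When recovery depends on sequence, the same distortion recurs in every replicate, however deeply I sample. I remember that assemblies of GC-extreme bacteria built from abundant short reads can still lack whole gene clusters, possibly through library bias or collapsed repeats. It takes an independent look, with long reads, to reveal the gaps.

My selective step is the PCR, and I have no independent look. Worse, the Bacteroidetes criterion can fail in only one direction. If they amplify better than their neighbours, perhaps helped by permissive annealing, they will pass easily while depressing every other share. I might then credit liming with the primers' work.

I won't sign yet. Low predicted coverage doesn't reliably mean underrepresentation, and the flagged phylum can be in excess. I will replace that threshold with qPCR on the same extracts for Bacteroidetes, the dominant groups and total bacteria, checking standard curves and efficiencies. Any read-to-qPCR share ratio departing from one beyond replicate variation, upward or downward, gets followed up with a mock community, since qPCR has biases too. I will also compare the weighted scores with unweighted mismatch counts, which may match the sequencing better.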